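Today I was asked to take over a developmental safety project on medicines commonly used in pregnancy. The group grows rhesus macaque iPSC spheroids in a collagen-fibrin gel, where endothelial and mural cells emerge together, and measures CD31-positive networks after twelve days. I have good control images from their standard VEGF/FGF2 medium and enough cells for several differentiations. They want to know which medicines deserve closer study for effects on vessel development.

I should run every medicine both with and without the added growth factors, and flag disruption in either condition. False reassurance is the error I most need to avoid.

Stem cell spheroids can build about as much network without supplements, starting internally instead of sprouting outward early. A medicine that spares one process may wreck the other. Picking an intermediate VEGF dose would not reliably cover both.

The evidence is narrow, and I cannot assume it carries over to our macaque line or gel. First I will check that basal cultures form networks and that supplements increase sprouting near day 6. If basal cultures fail, my second condition will be the lowest supplementation that supports vessels.

Then I will dose on days 2–12, placing that condition beside 50 ng/mL VEGF plus 20 ng/mL FGF2 on each plate. Each gets its own vehicle baseline and flagging threshold. Alongside area and branching, I will record sheets and rounded cells, since CD31 staining alone does not establish that vessels formed.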